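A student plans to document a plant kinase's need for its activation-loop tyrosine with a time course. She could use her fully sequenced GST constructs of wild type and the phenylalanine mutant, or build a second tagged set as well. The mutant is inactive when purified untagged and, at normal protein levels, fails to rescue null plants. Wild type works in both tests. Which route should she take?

An accidental second mutation is the first thing most people would fear, but full sequencing excludes it. Less obviously, an attachment and a substitution share one molecule, and can together produce a defect that neither causes alone. A conservative loop mutant can be nearly dead with GST yet active with maltose-binding protein, while wild type works with either. A verdict on a residue therefore normally calls for different tags and, ideally, none.

For the tag to create a false requirement, though, the mutant must work without it. This one does not, and the plants agree with the untagged protein. Another fusion would leave that conclusion unchanged. She should use her existing constructs, running the time course at equal molar concentrations with the usual kinase-dead control.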